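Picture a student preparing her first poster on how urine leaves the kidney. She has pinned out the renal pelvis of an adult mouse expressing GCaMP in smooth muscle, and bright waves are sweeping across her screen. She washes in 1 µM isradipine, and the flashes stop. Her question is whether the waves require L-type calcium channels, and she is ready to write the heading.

Most of us would accept that one blocker as the answer, yet with 1 µM nicardipine she could have seen waves as frequent and far-reaching as before, and written the opposite heading. Why? Isradipine also inhibits T-type channels, so it may exaggerate the L-type role. Nicardipine may hide that role by sparing Cav1.3, the less sensitive L-type subtype. Neither account has been directly tested here.

So have her set up four groups: isradipine, nicardipine, the selective T-type blocker TTA-A2, and vehicle on the same clock. She should go from 1 nM to 10 µM by factors of ten, waiting ten minutes and filming five each time. She measures frequency, amplitude, and distance travelled, and compares averages per mouse. She watches the wall as well, because dark tissue can still contract.

If both dihydropyridines suppress waves below micromolar levels, she can argue for L-type dependence. If only isradipine does, her heading is "Isradipine-sensitive waves." Should TTA-A2 make waves rarer or shorter, T-type channels probably contribute, although she still has not identified isradipine's target.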